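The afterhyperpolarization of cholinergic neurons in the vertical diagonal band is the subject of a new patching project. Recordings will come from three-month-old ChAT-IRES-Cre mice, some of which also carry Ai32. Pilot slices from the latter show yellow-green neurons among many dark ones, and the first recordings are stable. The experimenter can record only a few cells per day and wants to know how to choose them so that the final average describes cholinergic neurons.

Suppose a fraction p of fluorescent cells is cholinergic. If these cells are sampled evenly, then:

Expected average = p × cholinergic mean + (1 − p) × mean of other labeled cells.

Contamination therefore depends on p, and labeling more cells does not in itself help. Brightness alone cannot reveal p.

Next, consider what sets p. A cross marks cells that made Cre at any point in life, while adult virus marks those making it after injection. Virus gains an advantage when the earlier population includes unwanted cells. That applies to Vgat-IRES-Cre, whose crosses can label a majority of basal forebrain cholinergic neurons, so virus is preferred for that driver. With ChAT-Cre, expect p to be close to one for a cross and roughly nine-tenths or better for virus. The Ai32 mice are thus a sound starting choice.

However, outcomes differ among labs and animals, so p must be measured. This leads to the procedure.

1. Immunostain for ChAT at the recording age. In the vertical diagonal band, calculate p = double-labeled cells ÷ reporter-positive cells, and aim for at least 0.95.
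2. If the cross passes, use it, but inspect each animal. Expect to exclude roughly one Ai32 mouse in twenty for obvious off-target expression.
3. If it fails, use mice without Ai32 and a fluorophore-only virus, such as serotype 10 hSyn-DIO-mCherry at a few times 10^12 genome copies per ml. Pilot the atlas coordinates, inject about 30 nl unilaterally at around eight weeks, and allow four weeks.
4. With virus, measure p again in animals set aside for histology. Injected Cre-negative littermates should have essentially no fluorescence. Otherwise, reduce the titer or replace the batch.
5. Make 250 µm coronal slices in cold NMDG solution. Record from labeled neurons away from any track, filling them with biocytin for later identification.
6. For any comparison with virally delivered chemogenetic receptors, label the controls by virus too, so that both averages describe the same population.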